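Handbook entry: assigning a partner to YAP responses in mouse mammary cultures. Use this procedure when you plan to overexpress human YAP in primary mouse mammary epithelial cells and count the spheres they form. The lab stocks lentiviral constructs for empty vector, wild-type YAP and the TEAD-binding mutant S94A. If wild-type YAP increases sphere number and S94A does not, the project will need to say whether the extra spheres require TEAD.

1. Deplete TEAD while keeping YAP wild-type, using shRNAs matched to mouse Tead1, Tead3 and Tead4 alongside a control shRNA. S94A shows only that the mutated region is needed. In human MCF-10A cells it also weakens association with serum response factor, and it induces no mammospheres although TEAD depletion increases them under wild-type YAP.
2. Give empty-vector cells the same knockdown and control, because TEAD has effects without YAP that can shift the baseline.
3. Confirm that Cyr61 and Ankrd1 fall, to show that TEAD activity has dropped.
4. Compare sphere counts with and without YAP under each shRNA. This separates induction from a change in baseline.

Is this sure to work? Combined TEAD1/3/4 knockdown works in MCF-10A cells, and you can rely on the rule that the mutant alone cannot name a partner. Whether mutant and knockdown also disagree in mouse tissue is not established, so let your own cultures settle it. If YAP still induces spheres after a confirmed knockdown, leave "TEAD-dependent" out of the report.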